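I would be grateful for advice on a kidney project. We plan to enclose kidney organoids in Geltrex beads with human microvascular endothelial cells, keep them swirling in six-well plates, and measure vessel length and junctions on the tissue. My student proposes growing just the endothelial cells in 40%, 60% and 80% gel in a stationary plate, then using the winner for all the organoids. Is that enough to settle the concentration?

Your final measurements will come from cells that have grown beside tissue, in beads that have been transferred and swirled. Your student's measurements will come from cells that have had neither experience, and the two can disagree. Brain endothelial cells barely link up in 80% Geltrex, yet cerebral organoids embedded with them at that concentration grow surface networks. Dropping to 60% generally adds branches on those organoids, but the droplets break easily when collected and shaken. Whether kidney tissue behaves likewise is something to establish with your own organoids.

Set up about ten at 60% and ten at 80%, with the same number of endothelial cells per bead. Keep the 80% arm even if it looks hopeless in the plate. Add a third group at 80% with no added cells, in identical medium, because kidney organoids can make endothelium themselves. Record every broken bead from collection onward, and stain for CD31 at your usual endpoint.

If 80% gives usable networks, adopt it, unless the 60% beads both withstand your routine and carry better vessels.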